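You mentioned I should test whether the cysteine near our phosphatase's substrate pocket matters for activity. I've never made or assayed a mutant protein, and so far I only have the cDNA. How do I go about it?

I'd make two mutants, cysteine to serine and cysteine to alanine, and compare them with wild type purified alongside. Serine is the closest in shape, while alanine simply removes the thiol. Allow about a month. First check the UniProt annotation, because if this is the catalytic cysteine of a tyrosine or dual-specificity phosphatase, both mutants should be dead.

Clone the cDNA, or its catalytic domain, into a His-tagged E. coli vector such as pET-28, copying published boundaries if possible. Confirm that wild type is soluble and active, then make the mutations with a kit such as NEB's Q5, using NEBaseChanger to design the primers. Sequence the whole insert from two or three colonies each. Ordering the finished plasmids is a good alternative if you have more money than time.

Grow 500 mL of each in BL21(DE3) to an OD600 of 0.6, then induce with 0.2 mM IPTG overnight at 18 °C. Lyse, purify on fresh nickel resin for each protein to avoid wild-type carryover, and desalt. Check purity on a gel, measure concentration and freeze aliquots. If the protein is insoluble, try an MBP fusion.

For the assay, start with p-nitrophenyl phosphate, whose product absorbs at 405 nm. Try 5 mM in 50 mM HEPES pH 7, 100 mM NaCl and 1 mM fresh DTT, plus any metal your enzyme needs. Avoid phosphate buffer, which inhibits. Titrate wild type until the signal rises linearly for 10 to 20 minutes, then compare all three across about eight substrate concentrations, with no-enzyme blanks, and fit Km and kcat. Repeat with a second prep.

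If both mutants lose severalfold activity, the cysteine probably matters, provided a thermal shift assay shows that they are still folded. If only one does, suspect that particular substitution. If neither does, try a phosphopeptide substrate with malachite green detection before concluding, since a small generic substrate can miss effects on recognition.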